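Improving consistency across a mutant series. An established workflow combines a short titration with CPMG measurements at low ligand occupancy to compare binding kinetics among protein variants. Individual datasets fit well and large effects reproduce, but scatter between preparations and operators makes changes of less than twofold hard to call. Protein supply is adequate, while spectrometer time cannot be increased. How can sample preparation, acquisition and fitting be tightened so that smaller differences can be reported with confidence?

I would start with ligand occupancy, the likeliest source of scatter when individual fits are good. Bound fraction can trade off against exchange rate and shift difference, so small dosing errors can become apparent kinetic changes, especially if occupancy is fixed at its nominal value. To locate the problem, have two operators fit the same data, then compare a repeat run of one tube with an independent preparation.

Finish every protein with size exclusion, dialyse variants against one buffer batch, and measure concentration in triplicate. Use single-use aliquots of one ligand stock, quantified by NMR, and add at least 10 µL after all concentration steps. Match pH, D2O and cosolvent. Raise the protein concentration as far as self-association allows, since this improves sensitivity and, well above Kd, makes occupancy insensitive to affinity. Spare protein can also go into ITC for independent affinities and active fractions.

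Calibrate temperature and pulses each session, use heating compensation, and interleave CPMG frequencies. About 10 to 12 frequencies with two or three duplicates usually suffice. Spend the time saved on independent preparations, because three shorter runs reveal variation that one long run hides. Spread each variant across operators and days, with wild type in every batch.

Use one fitting script with preset exclusion rules, a common residue set and an error floor of about 2% on R2. Fit exchange rate and bound fraction globally across residues, restraining shift differences to each variant's titration values, with their uncertainties. A fitted occupancy far from the expected value then usually flags a suspect sample. If titrations stop short of saturation, move one intermediate point to a higher ligand concentration.

If occupancy fits consistently low, look for binding-site peaks that stay weak near saturation. Exchange between bound conformations can raise the bound R2, which the usual equal-R2 fit mistakes for lower occupancy, even with correct shifts. In that case, refit with occupancy fixed from the titration Kd and bound R2 floating, using two fields and varying Kd and concentrations within their errors. Report both off-rates and trust differences that survive both fits.

Compare log rates, taking errors from independent preparations. With 15% scatter and three preparations each, a 1.5-fold change is usually detectable, whereas 1.2-fold needs roughly a dozen. If scatter remains high, run the obvious effects once and reserve replication for the close calls that matter.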